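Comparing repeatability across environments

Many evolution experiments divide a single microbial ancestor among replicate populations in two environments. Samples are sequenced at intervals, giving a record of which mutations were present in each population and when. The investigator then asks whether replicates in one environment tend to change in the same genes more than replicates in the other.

Repeated sampling reveals which mutations appeared only once. When private to a population, these enlarge the union in Jaccard similarity, J = |A∩B| / |A∪B|, so an excess in one environment can create an apparent difference in parallelism. Frequency cutoffs miss brief peaks, and chance corrections leave the union inflated.

Count each mutation's appearances per population before grouping by gene. Then compare mean J between environments using all mutations, and again using those seen at least twice. Report both, but base conclusions about lasting change on the second. Check whether restoring high-frequency newcomers from the final sample alters the answer.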